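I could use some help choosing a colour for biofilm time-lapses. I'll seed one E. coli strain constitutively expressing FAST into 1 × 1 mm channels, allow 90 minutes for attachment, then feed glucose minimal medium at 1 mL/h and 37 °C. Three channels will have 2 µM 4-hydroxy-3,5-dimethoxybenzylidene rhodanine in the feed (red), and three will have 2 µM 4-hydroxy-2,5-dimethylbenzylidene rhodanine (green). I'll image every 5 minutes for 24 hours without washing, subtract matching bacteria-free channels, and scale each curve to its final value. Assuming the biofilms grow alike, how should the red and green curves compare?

I'm looking at the same protein in both sets of channels, lit by two dyes that bind rapidly and reversibly. Neither colour needs oxygen-dependent maturation, so an oxygen-poor biofilm interior shouldn't make one lag behind the other. The red dye binds more weakly, with a dissociation constant of roughly 1 µM, so I'd expect about two-thirds occupancy against near saturation for the green. At steady free dye concentration, that is a constant factor, and it cancels along with brightness when each curve is scaled.

I do wonder whether dye could accumulate in cells or matrix and fluoresce there, because the bacteria-free channels wouldn't subtract that. These dyes are very dim unless held in the FAST pocket, though. To separate the scaled curves, nonspecific signal would have to be a sizeable share of the total and follow a different time course for each colour. At only 2 µM, with constitutive FAST expression, I think that is unlikely.

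Could the growing biofilm run short of dye, making the affinity difference matter? The feed delivers 2 nmol per hour. Even a generous rough estimate of a billion cells with 100,000 copies each gives under 0.2 nmol of FAST, accumulated over many hours. Diffusion across roughly 100 µm should take minutes, somewhat longer with binding, which is still quick relative to growth in minimal medium. Very thick patches might be underlabelled, but I wouldn't expect them to reshape the overall curve.

So I expect the scaled red and green curves to overlap closely, with the same timing and shape and no colour-specific lag or plateau. Raw intensities and noise at the earliest times may differ. Either colour should work, and I'd choose whichever gives better signal over background with the available filters.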